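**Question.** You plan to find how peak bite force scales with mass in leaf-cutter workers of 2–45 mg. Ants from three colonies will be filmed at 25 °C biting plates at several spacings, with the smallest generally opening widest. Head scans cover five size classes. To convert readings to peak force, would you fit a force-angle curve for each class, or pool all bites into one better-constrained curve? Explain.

**Model answer.** Pooling declares an uncertain property identical along the very axis being studied. When a model is denied variation that really exists, its adjustable quantities take up the error, often with no obvious misfit. For example, a curve for pollutant uptake by plastic, forced through zero with no allowance for an early burst, fits nicely by exaggerating the rate constant.

Here the imposed property is the optimal opening angle, and the adjustable quantity is the scaling exponent. A pooled curve peaking at a narrow angle boosts the small, wide-gaping workers most and flattens the slope. Yet limited evidence from one species suggests that small workers have wider optima, so the large ones may need the greater boost.

I would fit by class, because the optimum can shift with size and a shared curve can move the exponent the wrong way. After standardising forces for bite direction and leverage, I would build each curve from the scans and fit its optimum, using at least eight ants within about 25% of the scanned specimen's mass. I would regress optimum on mass, pooling only if the data supported it. Finally, I would scale each curve to a maximum of one, divide each force by its curve's value at the filmed angle, and refit the exponent.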